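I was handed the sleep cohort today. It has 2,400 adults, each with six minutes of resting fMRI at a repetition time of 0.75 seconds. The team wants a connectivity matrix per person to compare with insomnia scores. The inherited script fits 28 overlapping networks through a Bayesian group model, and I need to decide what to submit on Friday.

With 28 modes, I'd be making subregions that fluctuate differently share a time course, probably manufacturing edges. I'll add stochastic PROFUMO runs at 100 and 150, which should preserve the big networks while modelling their pieces. I expect sparser matrices and much closer agreement across people, despite the short scans.

First I must count how many real modes remain. The classic version can collapse to around 40, and I can't assume the stochastic one cures that. I'll also re-estimate the time courses without the group prior, in case shrinkage explains the agreement.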